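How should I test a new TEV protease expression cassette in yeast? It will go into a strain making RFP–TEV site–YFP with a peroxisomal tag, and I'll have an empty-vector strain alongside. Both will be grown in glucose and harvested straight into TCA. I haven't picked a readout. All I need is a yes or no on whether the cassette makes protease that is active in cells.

Best answer: Cutting during extraction is the obvious worry, but TCA denatures the protease at harvest. More interesting is that your substrate moves between compartments by a route that tolerates attached proteins, so the enzyme may follow and act at either end. TEV probably enters peroxisomes this way. That makes blots undercount import, which is why comparing tag speeds requires imaging RFP and correcting for compartment volumes.

Your question, however, doesn't depend on where the cut happens. A reporter cleaved inside a peroxisome demonstrates active protease just as well as one cleaved outside.

Use an ordinary western. Load both strains in adjacent lanes and probe for YFP. A band at the size of the released YFP fragment, appearing with the cassette and absent with empty vector, gives you your yes.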